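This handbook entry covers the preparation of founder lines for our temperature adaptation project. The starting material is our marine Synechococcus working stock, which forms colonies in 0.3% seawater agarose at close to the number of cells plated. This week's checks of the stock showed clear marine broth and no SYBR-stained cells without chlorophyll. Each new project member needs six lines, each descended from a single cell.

1. **Make ordinary pour plates dilute enough to give widely separated colonies.** Aim for a few dozen well-dispersed cells per dish, because spacing is the main protection against picking two lineages together.

2. Record the stock's purity checks. When heterotrophs are present, they can probably swim through soft agar to colonies, yet removing them may deprive single cyanobacteria of support. That calls for drying drops of about one cell on a 0.2 µm filter over agar containing live helpers. This stock has no detectable heterotrophs and plates well alone, so the usual plates are sufficient.

3. Incubate at the stock's normal light and temperature, since the founders should not experience the experimental conditions yet.

4. Compare colony numbers with the cells added, because close agreement supports single-cell origin.

5. Pick six isolated colonies and a few spares into separate tubes of medium. Use a new sterile tip each time to keep the lines apart.

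6. Repeat the broth and SYBR checks after scale-up, since handling can introduce bacteria.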